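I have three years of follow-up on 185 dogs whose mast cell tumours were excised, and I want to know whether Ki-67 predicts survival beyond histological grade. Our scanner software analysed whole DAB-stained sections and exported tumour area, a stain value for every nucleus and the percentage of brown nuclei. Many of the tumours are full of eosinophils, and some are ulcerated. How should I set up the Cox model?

Rebuild the predictor before fitting anything. Eosinophils and neutrophils frequently turn light brown without proliferating, so your percentage may partly measure inflammation, and its hazard ratio would inherit that mixture. Expressing all brown nuclei per area would not remove them.

Trim ulcers, adnexa, large vessels and lymphoid aggregates from the outlines. Using mean DAB in the middle of each nucleus, provisionally call values under 70 strong, where 0 is darkest and 255 is palest. View eosinophil-rich fields and move that limit until granulocytes drop out while convincing tumour nuclei stay. Divide each dog's strong count by its tumour area in mm², and compare a subset with manual counts.

Enter this density as a continuous term alongside grade. Published manual hotspot cutoffs do not apply to whole sections. Then refit without tumours having over 10 inflammatory cells per 100 tumour cells, whose scores remain unreliable. Show the percentage model as well, since the strict limit loses paler cycling cells.

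Present the findings as exploratory. Survival evidence for this measure is thin, and proving that the dark nuclei are mast cells takes KIT/Ki-67 double staining.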